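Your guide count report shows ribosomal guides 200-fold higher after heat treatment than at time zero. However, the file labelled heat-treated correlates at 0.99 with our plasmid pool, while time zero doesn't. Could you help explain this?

My best bet is that the heat-treated and time-zero labels are swapped, either in the analysis sample sheet or earlier at the tube or index stage. Time zero should usually be the sample closest to the plasmid pool, and ribosomal guides should drop out as cells grow with knockdown. Reversing the labels would turn an ordinary 200-fold depletion into the enrichment reported. I can't confirm that from the correlation alone, so please set that result aside for now.

The quickest check is to trace both count columns back through the FASTQ filenames and index sequences to the bench record. Then plot each sample against the plasmid pool using log normalised counts, since a few abundant guides can inflate a raw correlation, and highlight essential and non-targeting guides. With a swap, the supposed time zero will have lost guides against essential genes generally, while the controls hold up. Any replicates should also cluster with the opposite label.

The next possibility is that the heat-treated file really is plasmid, through a wrong file assignment or PCR contamination. Compare file checksums and look at the no-template control. In that case, time zero could be correctly labelled but already depleted by leaky or constitutive dCas9. If time zero instead shows random losses, including controls, suspect a bottleneck or poor PCR, and check its read depth and fraction of zero counts. Real heat protection is unlikely to explain this, because it would hardly restore the whole library to plasmid proportions.

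If the records confirm a swap, correct the sample sheet, document the change and rerun the analysis. If they don't, amplify again from the stored genomic DNA or pellets with fresh indexes, rather than relabelling on the pattern alone. Even after correction, ribosomal depletion may only reflect poor growth, so you'll need an unheated control grown for a similar number of generations to call anything heat-specific.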